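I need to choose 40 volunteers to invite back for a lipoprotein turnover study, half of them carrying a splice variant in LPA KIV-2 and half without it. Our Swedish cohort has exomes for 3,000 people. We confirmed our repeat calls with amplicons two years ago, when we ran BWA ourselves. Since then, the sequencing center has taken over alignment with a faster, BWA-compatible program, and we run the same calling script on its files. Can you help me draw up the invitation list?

The change of aligner since your amplicon check is what stands out. Your validation covered the whole route from raw reads, and the unchanged script now receives reads selected by a different process. Its realignment to one unit cannot reclaim reads placed in other kringles or reject those borrowed from them. A variant in one copy has little read support, so modest misplacement could put a volunteer in the wrong group.

Before ranking anyone, return the newer exomes to paired FASTQ, using the original files or complete BAMs grouped by read name. Align all reads genome-wide with the BWA version, options, and reference from two years ago. Nobody can say confidently whether this particular switch matters, but only matching calls from a subset processed both ways would justify keeping the center's alignments.

Then repeat the extraction with strict boundaries, multimappers retained, and the region matched to each person's KIV-2B status. Realign, call, and select your groups from the new results. Confirm the shortlisted carriers and noncarriers by repeat-specific amplicon sequencing before sending invitations.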